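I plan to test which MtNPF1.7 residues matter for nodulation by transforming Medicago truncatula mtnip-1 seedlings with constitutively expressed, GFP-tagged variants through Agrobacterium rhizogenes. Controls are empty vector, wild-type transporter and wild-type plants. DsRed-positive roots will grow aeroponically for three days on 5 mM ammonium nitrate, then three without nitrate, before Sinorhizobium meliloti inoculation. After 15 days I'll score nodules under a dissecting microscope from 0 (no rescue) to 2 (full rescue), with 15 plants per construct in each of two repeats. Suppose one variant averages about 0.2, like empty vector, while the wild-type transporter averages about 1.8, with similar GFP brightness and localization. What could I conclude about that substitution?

Let's start with what the score has to distinguish. A three-point judgement by eye is coarse, and we could misplace borderline nodules or miss slight rescue. But mtnip-1 nodules arrest early, while rescued ones enlarge and develop visibly. To turn 1.8 into 0.2, we would have to misjudge most plants by nearly the whole scale. That is implausible when our controls separate so clearly.

Next, could the variant simply be poorly expressed or misplaced? Hairy roots vary, but we have 30 plants per construct and similar GFP brightness and localization, so that is unlikely to explain the gap. Rescue by the tagged wild-type transporter also shows that the tag, promoter and nitrogen regime permit complementation.

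We can conclude that the substitution largely or completely abolishes MtNPF1.7's ability to support nodule development under these conditions, even when constitutively expressed, without an obvious defect in accumulation or targeting. The residue matters for that function, at least in that this replacement is not tolerated. We can't yet say whether it disrupts transport, regulation or local structure, so a transport assay in oocytes would be a sensible next step if we want the mechanism.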